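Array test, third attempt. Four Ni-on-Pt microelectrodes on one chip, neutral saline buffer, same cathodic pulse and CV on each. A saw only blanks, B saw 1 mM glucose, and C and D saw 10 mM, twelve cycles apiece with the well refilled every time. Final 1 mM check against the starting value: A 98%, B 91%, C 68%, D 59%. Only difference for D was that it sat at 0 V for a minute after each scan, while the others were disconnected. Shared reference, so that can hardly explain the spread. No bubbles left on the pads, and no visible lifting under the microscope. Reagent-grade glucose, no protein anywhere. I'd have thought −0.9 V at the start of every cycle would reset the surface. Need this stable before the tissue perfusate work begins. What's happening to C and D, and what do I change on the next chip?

Glucose oxidation products are probably fouling the nickel, most plausibly gluconate bound to its oxidized surface. Loss tracks glucose exposure, and −0.9 V won't reliably clear it. A mildly negative hold helps release it, whereas 0 V can worsen fouling, plausibly explaining D, though one pad isn't proof.

On the next chip, hold straight after each scan, before refilling, starting with 60 s versus Ag/AgCl. Run 10 mM with these treatments:

- Keep A disconnected as the control.
- Hold B at −0.2 V.
- Hold C at −0.3 V, since your optimum may differ.
- Give D the −0.2 V hold, a prompt rinse and five blank cycles.

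If drift persists, compare first and last cathodic charges, then nickel peaks in 0.1 M NaOH. Weaker pulses with intact peaks suggest poisoned platinum, so try −1.1 V, watching for bubbles. Permanently shrunken peaks suggest nickel leaching, which calls for shorter anodic scans and replating.

If none holds 90%, dilute the perfusate toward 1 mM and bracket with standards.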